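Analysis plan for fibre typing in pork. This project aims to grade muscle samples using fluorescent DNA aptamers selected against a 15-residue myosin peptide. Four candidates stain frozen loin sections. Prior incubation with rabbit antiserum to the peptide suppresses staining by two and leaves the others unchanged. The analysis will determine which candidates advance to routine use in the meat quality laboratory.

Unblocked candidates will be classed as unresolved, since the antiserum may cover only part of the peptide. Each will be incubated with washed, antiserum-coated protein A beads, with and without captured peptide. The endpoint is qPCR copies recovered with peptide divided by copies without. Enrichment, with a blocked candidate near background, will support a second epitope.

Sections will also be stained with 250 nM aptamer premixed with a 50-fold molar excess of recombinant target. Staining must fall while an unrelated aptamer's persists. Candidates meeting both criteria will advance after confirmation by pull-down and immunoblot, although additional targets remain possible.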